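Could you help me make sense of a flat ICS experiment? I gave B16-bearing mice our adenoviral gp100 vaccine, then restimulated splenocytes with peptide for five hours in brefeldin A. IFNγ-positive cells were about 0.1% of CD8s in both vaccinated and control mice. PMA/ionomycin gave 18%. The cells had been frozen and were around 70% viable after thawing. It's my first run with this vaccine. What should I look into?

My best bet is weak priming, because gp100 is a self antigen and a single dose often raises very little, especially in tumor-bearing mice. Check which species your insert and peptide come from. Mouse gp100 primes poorly in C57BL/6 mice, whereas the human 25 to 33 epitope binds H-2Db better and raises cross-reactive cells. If your insert is murine, switching to human is the likeliest fix.

Freezing comes next. At 70% viability you could lose a small response, and PMA/ionomycin won't reveal that because it bypasses antigen presentation. Use fresh cells, or rest thawed ones overnight, and include a viability dye. Also check the stimulation: use the minimal peptide at 1 to 2 µg/mL with one to two million cells per well. Five hours in brefeldin A is fine.

The third possibility is a poor vaccine batch, so confirm its infectious titer and gp100 expression in infected cells.

To separate these, give five tumor-free mice about 10^8 PFU intramuscularly, alongside empty-vector controls, and test fresh splenocytes at days 10 to 14 against human gp100, mouse gp100 and an adenoviral peptide pool. Freeze some cells for comparison. No vector response points to the dose, delivery or assay, while a vector-only response points to tolerance or insert expression. If expression is good and gp100 stays flat, add a heterologous boost and use the more sensitive ELISPOT.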